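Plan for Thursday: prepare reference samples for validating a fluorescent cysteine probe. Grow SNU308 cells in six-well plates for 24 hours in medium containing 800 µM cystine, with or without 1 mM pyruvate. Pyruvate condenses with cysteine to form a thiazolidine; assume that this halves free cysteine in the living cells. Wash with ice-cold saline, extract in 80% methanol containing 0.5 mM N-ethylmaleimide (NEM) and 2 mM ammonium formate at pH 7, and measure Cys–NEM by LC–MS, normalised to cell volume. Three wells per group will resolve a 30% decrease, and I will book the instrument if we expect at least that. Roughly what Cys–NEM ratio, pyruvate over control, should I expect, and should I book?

If free cysteine halves and the extraction preserves that difference, the ratio is 0.5, comfortably beyond what three wells can resolve. But I would be measuring whatever cysteine NEM can capture between lysis and injection, so I need to ask whether the missing half stays out of reach.

The thiazolidine is a reversible adduct. Its ring opens to a thiol-bearing imine, which hydrolyses to cysteine and pyruvate. Washing removes the external pyruvate, extraction greatly dilutes what was inside, and NEM removes free thiol essentially irreversibly. All three favour dissociation. Cold and methanol should slow it, but the extract is neutral, contains 20% water and will probably spend hours in processing and the autosampler. I cannot count on the ring surviving that.

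Could the NEM run out first? A couple of microlitres of cells with roughly 10 mM thiol contain about 20 nmol, against 250 nmol of NEM in half a millilitre, so plenty remains to capture released cysteine. That excess also limits oxidation. Carryover from the medium is mostly cystine, which NEM does not label, and normalising to cell volume handles modest growth effects of pyruvate. None of these changes my forecast.

So Cys–NEM is likely to approach free plus releasable cysteine. If controls contain 100 units, and treated cells contain 50 free and 50 bound, complete release gives a ratio of 1. Releasing just over 40% of the adduct already lifts it above 0.7. Continued cystine uptake could even enlarge the combined pool. I don't know the release rate in this solvent, but booking would be a bet on most of the adduct surviving conditions that favour its loss.

I expect a ratio near 1, roughly 0.8 to 1.1, and would not book. The risk is that NEM draws cysteine back out of the thiazolidine, hiding a real halving in the living cells. I am moderately confident, about three chances in four, that the measured decrease would fall short of 30%.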